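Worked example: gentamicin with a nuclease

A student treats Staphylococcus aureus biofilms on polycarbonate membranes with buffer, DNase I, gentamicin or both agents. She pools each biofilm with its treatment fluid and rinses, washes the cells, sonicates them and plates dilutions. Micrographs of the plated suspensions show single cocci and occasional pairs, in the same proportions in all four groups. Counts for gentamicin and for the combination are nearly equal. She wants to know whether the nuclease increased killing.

A colony arises from one viable particle, whether that particle holds one living cell or many. Plate counts therefore equal the number of viable cells divided by the mean number per colony-forming particle. This matters when an enzyme breaks up clusters that remain intact in the comparison group. The divisor then shrinks in one group only, and the added colonies can conceal added killing.

Here, the micrographs show that the material going onto the plates is equally well dispersed in every group. The divisor is close to one throughout and cancels from any ratio of counts. Detached cells have also been collected, so the ordinary comparison is appropriate, and no further digestion or adjustment is needed.

The student should take log10 of each count, subtract the gentamicin mean from the combination mean, and calculate a 95% confidence interval from independent biological replicates. If the difference is near zero and the interval includes zero, she should report no detectable extra killing under these conditions. The interval's lower end shows how large a benefit remains compatible with her data.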